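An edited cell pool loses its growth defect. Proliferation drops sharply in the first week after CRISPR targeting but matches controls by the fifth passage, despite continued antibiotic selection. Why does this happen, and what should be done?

Most likely, cells that retain gene function have outgrown the true knockouts. Antibiotic selection keeps cells carrying the vector, including those with unedited alleles or harmless in-frame indels.

The quickest test is to sequence the target site in early and late passages, analyze it with ICE, TIDE or amplicon sequencing, and blot for the protein.

- If frameshifts decline and protein returns, it is outgrowth, which itself supports a fitness requirement. Use fresh pools about four to ten days after editing, with two or three guides against a critical domain so that in-frame changes also disable it.
- If frameshifts persist but protein remains, perhaps shorter, suspect exon skipping or a downstream start. Target another essential exon.
- If frameshifts persist and protein stays absent, either the early dip was cutting toxicity or the cells adapted. An intergenic cutting control will reproduce general toxicity, while adaptation warrants checking paralogs.

Next time, mix fluorescently marked edited cells equally with controls and follow the ratio every three days for two to three weeks, freezing a pellet each time. Rescue with guide-resistant cDNA confirms specificity.

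For longer experiments, use inducible CRISPRi or a degron, because picking clones tends to select the same escapers.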